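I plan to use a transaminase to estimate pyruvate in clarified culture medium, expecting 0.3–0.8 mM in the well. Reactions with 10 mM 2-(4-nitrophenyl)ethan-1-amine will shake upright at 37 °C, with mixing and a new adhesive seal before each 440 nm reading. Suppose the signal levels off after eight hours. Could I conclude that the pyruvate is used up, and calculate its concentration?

A flat line shows completion only if the signal is retained and proportional to product. An insoluble reporter can fail on both counts, by scattering light and by sticking to things that get removed.

Yours is a red precipitate. Its suspension is only semi-quantitative, and losses on old seals could offset new production. You might call the endpoint early and underestimate pyruvate, although the suspension's own error could go either way.

This solid becomes measurable when collected on adhesive, where it makes a transparent layer. Seal 200 µL reactions with clear PCR film, record a baseline, and shake film side down at 600 rpm. Turn the plate upright for each reading, always through the original film, with no resuspension. Run 0.1–1.0 mM pyruvate standards in your medium the same way, allow about 24 hours, and check linearity and, if possible, depletion by HPLC before converting plateaus to concentrations.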